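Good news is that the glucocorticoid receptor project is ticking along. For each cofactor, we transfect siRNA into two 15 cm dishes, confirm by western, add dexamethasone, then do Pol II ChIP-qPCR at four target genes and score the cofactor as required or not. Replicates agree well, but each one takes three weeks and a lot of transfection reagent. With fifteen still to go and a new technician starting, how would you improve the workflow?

I'd screen all fifteen together by RT-qPCR for nascent transcripts and save Pol II ChIP for the hits. You're making a yes or no call on transcription, and intronic primers give you much the same answer from a tiny fraction of the cells.

Reverse transfect in 24-well plates, starting with 10 nM siRNA and 1 to 1.5 µL of RNAiMAX or equivalent per well. Use two independent siRNAs per cofactor, with non-targeting and GR siRNAs on every plate. After 48 to 72 hours, with the last day in charcoal-stripped serum, add vehicle or 100 nM dexamethasone for one to two hours, or match your ChIP conditions. That's about three plates per replicate, and three independent replicates should take roughly a month for the whole list.

Use intron-exon primer pairs for your four genes, plus two reference genes that don't respond to dexamethasone. DNase treatment and no-RT controls are essential, since these primers also amplify genomic DNA. Measure knockdown and GR mRNA in the same cDNA, because a cofactor that merely maintains receptor levels will look like a hit. Keep westerns for hits and for negatives you intend to report, as mRNA loss doesn't guarantee protein loss.

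Score negatives, including earlier ones, as "unchanged at the depletion achieved". Even with a good western, enough cofactor may remain to supply a few sites, and agreeing replicates can't exclude that. For any you need to call "not required", ChIP the cofactor, and its histone mark if it has one, at those genes' GR binding sites before and during dexamethasone, alongside non-targeting controls. If it still arrives, even late, use a degron, knockout or inhibitor and recheck.

Have the technician start with two cofactors you've already scored, one hit and one negative. That teaches the workflow and shows whether it agrees with your ChIP. Record basal and induced levels for each gene as percentages of control, since fold induction alone can mislead and cofactors are often gene specific. Set the hit threshold beforehand, for example a halving of the response with both siRNAs.

If intronic signals are too weak, mature mRNA at about four hours is a good substitute, though more affected by RNA stability. If you need Pol II occupancy for every cofactor, say to separate recruitment from pause release, try CUT&RUN on 100,000 to 500,000 cells, or scale down your ChIP and freeze crosslinked pellets to process in batches.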